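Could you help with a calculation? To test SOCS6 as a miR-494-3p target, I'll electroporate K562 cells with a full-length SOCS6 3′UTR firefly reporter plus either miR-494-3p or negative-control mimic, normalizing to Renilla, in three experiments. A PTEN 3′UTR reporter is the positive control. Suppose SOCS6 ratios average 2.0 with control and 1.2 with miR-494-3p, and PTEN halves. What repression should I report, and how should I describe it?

Relative reporter activity is 1.2 divided by 2.0, or 0.60, corresponding to 40% repression. The PTEN reporter falls by 50%, indicating that the mimic was delivered and is active.

The comparison assumes that the two mimics differ only in their action on the inserted UTR. Differences in electroporation efficiency, survival and general expression affect both luciferases and should largely cancel, and the control mimic matches the small RNA load. An effect specific to the firefly backbone or to Renilla would not cancel, and PTEN would not expose it because that reporter could share the artefact. To explain the whole result, however, the mimic would need to suppress firefly by 40% through vector sequence or raise Renilla by about 67%. Small effects of this kind occur, but one that large is less likely than repression through the UTR. The raw Renilla counts and a reporter without the insert would check it.

A separate limit is that a full-length UTR can respond indirectly, through another regulator altered by the mimic. This leaves the number intact, but a claim of direct binding would need loss of repression after mutation of the predicted seed site.

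The figure to report is 40%, with the spread calculated from the three experiments, each normalized to its own control. Suitable wording is: "In K562 cells, miR-494-3p reduced Renilla-normalized SOCS6 3′UTR reporter activity by 40% relative to control mimic, compared with 50% for the PTEN positive control, supporting SOCS6 as a miR-494-3p target."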